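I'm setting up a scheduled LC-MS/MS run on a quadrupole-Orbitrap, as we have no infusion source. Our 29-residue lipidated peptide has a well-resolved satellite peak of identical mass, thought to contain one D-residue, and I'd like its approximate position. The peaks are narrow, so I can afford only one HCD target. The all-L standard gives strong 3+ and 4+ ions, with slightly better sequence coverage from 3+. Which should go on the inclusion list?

List 4+. Coverage of the standard cannot show whether a precursor is sensitive to stereochemistry. Despite its less mobile protons, 3+ can give a full ladder with no site information, and chromatography does not remove that risk. Evidence is limited to one similar peptide and instrument, so check both charges with a known central epimer if possible.

Start at 20% normalised collision energy and gather about twenty spectra per species under identical conditions, using several injections if necessary. Match b and y ions within 10 ppm, keep charges separate, and divide each intensity by its spectrum's matched total. For each doubly charged y ion, subtract the standard's mean from the satellite's and apply a t-test. Separate injections of the standard should give differences near zero.

The strongest significant gain, at y(n), points to residue 29 − n or the one before. Report about three residues around these and confirm with a synthetic epimer. Expect this to work only for central sites, so a flat result leaves epimerisation possible.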